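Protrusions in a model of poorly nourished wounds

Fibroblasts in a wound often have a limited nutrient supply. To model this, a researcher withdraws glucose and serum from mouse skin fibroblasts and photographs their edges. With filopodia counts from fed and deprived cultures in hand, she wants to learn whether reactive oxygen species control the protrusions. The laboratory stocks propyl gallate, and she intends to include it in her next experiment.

The most informative reagent here is catalase, which removes H₂O₂. Propyl gallate can increase starvation-induced filopodia, as it does in human U2OS cells, probably by mimicking superoxide dismutase and generating extracellular H₂O₂. Its failure to inhibit would therefore settle nothing. The evidence comes from that one line, so doses and effects must be checked in fibroblasts.

Begin by labeling actin with LifeAct, because fascin overexpression can inflate counts. Leave out antioxidant antifade additives, which can suppress the response. Titrate H₂O₂ in complete medium around 0.2 mM, looking for a dose that induces filopodia in two hours without toxicity. Confirm that catalase, starting at 60 µg/mL, blocks this effect.

For the central comparison, rinse cultures twice and incubate them for two hours in glucose-free DMEM containing 20 mM HEPES and 5 mg/mL BSA, with or without catalase. Include heat-inactivated enzyme to check that activity is required, and restore glucose in another dish to separate glucose loss from serum loss. Alongside these, run fed cultures with and without the chosen peroxide dose.

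If propyl gallate is used, apply 20 µM to fed cells, starved cells and starved cells with catalase, with equal ethanol in the controls. Record number and length separately, since either may change alone.

Using the mean counts of each independent experiment, calculate:

Fraction inhibited = (starved − starved with catalase) / (starved − fed).

H₂O₂ mediation is supported when catalase suppresses induction and added peroxide reproduces it. Because the enzyme remains in the medium, suppression points to an extracellular pool, while a lack of suppression leaves intracellular oxidants open. A propyl gallate increase that catalase abolishes reinforces the conclusion, although it does not prove how the peroxide arose. If propyl gallate inhibits instead, consider other oxidants, such as lipid radicals.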